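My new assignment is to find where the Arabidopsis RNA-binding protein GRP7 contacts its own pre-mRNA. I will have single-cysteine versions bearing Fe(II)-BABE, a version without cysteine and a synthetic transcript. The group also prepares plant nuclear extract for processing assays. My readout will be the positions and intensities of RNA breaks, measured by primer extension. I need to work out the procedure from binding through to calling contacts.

A quick map made only in buffer could mislead me if I read every blank stretch as unbound, or took it for the clearest map available. Extract doesn't necessarily spoil this chemistry. PTB cuts FAS pre-mRNA specifically in dilute HeLa nuclear extract, reportedly with better contrast. The gain is thinly supported, unexplained and not established for plant material, so I'll compare both conditions, starting from the PTB recipe.

1. I'll confirm that my cysteine variants remain active.
2. I'll heat the RNA briefly to 95°C, add binding buffer (20 mM HEPES-KOH at pH 7.4, 100 mM KCl, 2.5 mM MgCl₂) and snap cool.
3. I'll assemble two sets of 33 µL reactions with 0.1 µM RNA and 0.9 µM conjugate. One set will also contain 9% (v/v) nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Each set needs its own mock-conjugated, cysteine-free control, so that bands caused by the mixture aren't counted as contacts.
4. I'll incubate at 30°C for 30–45 minutes and chill for 5–10 minutes.
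5. I'll add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, then leave the tubes on ice for 10 minutes.
6. I'll stop with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol, and recover the RNA for primer extension.
7. I'll normalize lanes to invariant bands and divide each band by its control. Ratios of at least 2 are strong, and those of 1.2–2 are weak and need replication.
8. I'll check that mutating the binding domain or its RNA site reduces the cuts.

If the two conditions give different patterns, the mutant checks come before my choice. If they are equally clear, purified components are enough. If validated cuts stand out reproducibly better in extract, I'll finish the map there.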